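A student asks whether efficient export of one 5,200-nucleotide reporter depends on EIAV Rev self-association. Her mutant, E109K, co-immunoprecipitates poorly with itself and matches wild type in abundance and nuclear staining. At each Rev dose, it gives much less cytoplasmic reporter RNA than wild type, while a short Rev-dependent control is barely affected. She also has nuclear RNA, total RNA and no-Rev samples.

**1. Most people would first compare mutant with wild type and read the loss as dependence. Is that sound here?**

Yes. At each dose, subtract the no-Rev cytoplasmic signal from both, then divide mutant by wild type. Do likewise for the short control, and inspect nuclear and total RNA alongside. The reporter's clearly larger deficit supports dependence on self-association.

**2. When would that reading mislead, and does she need another construct?**

It misleads when the mutation also disrupts nuclear localization. Unmodified L95D does so and fails even on RNAs that tolerate poor multimerization, which is why it needs a C-terminal SV40 nuclear localization signal. Her E109K stains like wild type and exports the short control, so she can proceed with the construct she has.

**3. What should she report?**

She should report that efficient export of this reporter appears to depend on Rev self-association in her cells. That answers her question. The claim does not extend to other RNAs, since shorter transcripts tend to be less dependent and the response element also matters.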